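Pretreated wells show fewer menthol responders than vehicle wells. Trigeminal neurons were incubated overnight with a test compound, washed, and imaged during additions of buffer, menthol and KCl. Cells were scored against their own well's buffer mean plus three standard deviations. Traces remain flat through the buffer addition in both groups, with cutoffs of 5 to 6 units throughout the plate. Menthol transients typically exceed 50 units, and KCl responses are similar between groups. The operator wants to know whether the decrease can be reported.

Check first whether the two groups were held to different standards. A false decrease can arise when pretreatment makes neurons respond to the force of pipetting. Real calcium transients then enter the negative control, widen its standard deviation and lift the cutoff past genuine agonist responses. The signs are large buffer peaks and raised cutoffs in treated wells. That situation calls for limiting each cutoff to a fixed noise boundary and tallying buffer responders against that boundary separately.

On this plate, the buffer traces are flat and the cutoffs are 5 to 6 units regardless of treatment. The controls contain only noise, and the cutoffs sit roughly tenfold below a typical menthol transient. An inflated threshold cannot explain the missing responders.

Keep the existing scoring. Calculate the percentage of cells above the buffer mean + 3 SD in each well, and compare treatments across independent cultures. Report the decrease with its uncertainty, and include the buffer and KCl results to show that the controls were quiet and that the neurons still responded to depolarization.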